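Read the experiment hastily and you would say, "It binds the dead mutant, so it cannot use the groove." The protein is TRC40, whose oily groove holds membrane proteins. Added negative charges dislodge most, but some remain, possibly through electrostatic attraction. The general trap is trusting a disabling change to have disabled everything.

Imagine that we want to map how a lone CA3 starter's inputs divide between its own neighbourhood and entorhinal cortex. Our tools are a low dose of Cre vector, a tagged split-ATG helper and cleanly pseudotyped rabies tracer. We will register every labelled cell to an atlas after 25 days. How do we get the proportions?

Again we have something presumed dead, and whatever it still does will be booked under another heading. The helper without Cre corresponds to the mutant groove, and "synaptic input" to "binds elsewhere". The chemistry is different: probably a little leaked TVA receptor admits tracer into cells with no stainable tag. They arise only near the injection, sometimes rivalling the true local inputs, so the neighbourhood's share comes out too large.

With TRC40, a passenger's sequence offers a clue. Our false inputs look like real ones, so we must correct the totals. Inject several mice without Cre, keeping batches, doses, coordinates, sampling and the 25 days identical. Confirm that distant regions are empty, and take the control mean off the local count only. Finally, take off the highest control count, and publish only the claims still standing.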